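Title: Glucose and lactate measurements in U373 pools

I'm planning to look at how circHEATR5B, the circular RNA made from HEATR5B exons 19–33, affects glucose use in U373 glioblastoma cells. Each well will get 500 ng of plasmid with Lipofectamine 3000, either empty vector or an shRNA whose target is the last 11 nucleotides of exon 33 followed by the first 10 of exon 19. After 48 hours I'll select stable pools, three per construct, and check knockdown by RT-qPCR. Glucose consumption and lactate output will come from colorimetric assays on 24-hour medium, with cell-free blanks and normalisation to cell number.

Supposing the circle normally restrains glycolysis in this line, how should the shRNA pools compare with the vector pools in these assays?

An shRNA guide needs extensive pairing, including across its centre, to direct cleavage. Your complete 21-nucleotide target exists only where back-splicing joins exon 33 to exon 19. Linear HEATR5B contains both exons, but could it be silenced too? It offers only widely separated matches of 11 and 10 nucleotides, neither sufficient for cleavage, and a lone seed match in coding sequence represses weakly at best. Full-length HEATR5B should therefore be essentially spared.

If the circle restrains glycolysis, successful knockdown will release that restraint. The shRNA pools should consume more glucose and produce more lactate per cell than the vector pools, leaving less glucose and more lactate in the 24-hour medium at equal cell numbers.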